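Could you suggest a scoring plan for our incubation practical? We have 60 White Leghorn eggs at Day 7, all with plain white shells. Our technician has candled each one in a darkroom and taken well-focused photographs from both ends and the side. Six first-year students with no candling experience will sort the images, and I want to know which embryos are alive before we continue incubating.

Use the ordinary poultry rule. Requiring vessels becomes risky when pigment or spots hide them in photographs, and novices then have a better cue in the sharpness of the air-cell boundary. Your shells are plain white, so Day 7 vessels should show clearly.

Have students mark a branching red network around a dark embryo as alive, a blood ring or collapsed network as dead, and a clear egg as infertile or very early dead. Show them an example of each first, and ask your technician to recandle doubtful eggs in two days.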